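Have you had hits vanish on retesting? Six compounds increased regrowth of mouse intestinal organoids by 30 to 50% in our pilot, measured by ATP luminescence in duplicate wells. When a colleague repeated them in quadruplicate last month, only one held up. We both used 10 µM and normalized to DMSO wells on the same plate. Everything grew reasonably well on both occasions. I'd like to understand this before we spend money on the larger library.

Hits often vanish like this, and the likeliest explanation is that five were lucky wells. Organoid seeding can easily move ATP readings by 20 to 30%, and the top results from duplicates tend to shrink on retesting.

Check your existing data first. Treat pairs of DMSO wells as mock compounds and see how often they reach 30% above the rest, then map the hits by position.

- If DMSO pairs score as hits, or as many compounds fell by 30% as rose, it's noise. Seed uniform fragments, remix often, and normalize each well to a starting image.
- If hits cluster by edge or seeding order, it's a plate effect. Fill outer wells with PBS, randomize positions and scatter the controls.
- If the five shrank but the pilot was tight, suspect degraded stocks or different culture conditions. Use fresh aliquots, and match the medium, Matrigel lot and timing. Vigorous controls can hide a benefit, so try reduced R-spondin.

Before buying, have both of you test all six blind at 1, 3, 10 and 30 µM on three passages, with a positive control such as CHIR99021 at 3 µM. Confirm the survivor by organoid counts or EdU.

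I'd go ahead once control variation is below about 15% and the positive control separates cleanly. Otherwise, add replicates or switch to imaging, and budget for retesting either way.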